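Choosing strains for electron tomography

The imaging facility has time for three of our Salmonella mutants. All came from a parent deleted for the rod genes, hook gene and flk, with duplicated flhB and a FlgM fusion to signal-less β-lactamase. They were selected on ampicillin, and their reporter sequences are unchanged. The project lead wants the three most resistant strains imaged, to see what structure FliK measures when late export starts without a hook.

Establish each strain's export route before booking, because resistance alone shows neither a flagellar switch nor a new structure.

1. Delete fliP in a copy of every candidate and retest on ampicillin. Withdraw those that still grow and sequence their secY. Its prl alleles let Sec carry an unaltered, signal-less reporter. Allow for losing about half the collection, although that estimate is loose.
2. Sequence fliQ, fliP and fliR in the remainder. Partial defects in this export pore can start late export without a rod or hook.
3. Remove fliK and restore flk in separate derivatives. Either should stop late export in a pore mutant. Do not treat the FliK requirement as evidence of something to image. FliK probably just lingers in the faulty pore long enough to act on FlhB, though its transit has not been timed.
4. Compare ampicillin minimum inhibitory concentrations with the rodless parent's, using FlgE-Bla and FliK-Bla in place of the late reporter. Lower values support a pore defect, but normal ones do not exclude it.
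5. Give imaging priority to flagellar-dependent isolates that remain unexplained. If there are none, reconsider the session.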